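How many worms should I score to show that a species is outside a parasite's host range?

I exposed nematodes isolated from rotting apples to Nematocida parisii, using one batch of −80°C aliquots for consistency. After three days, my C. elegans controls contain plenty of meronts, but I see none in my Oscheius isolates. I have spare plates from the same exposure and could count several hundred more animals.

A blank count arises either when the worm resists infection or when the inoculum is too weak for that particular host. Storage at −80°C can cause the second situation even while C. elegans still becomes infected, and counting more worms cannot rule it out. Prepare new Oscheius larvae, purify spores from a live culture, and plate them that day, unfrozen, with permissive and spore-free controls. Only then report no infection detected. Support for the storage effect is limited, but you can check it by freezing part of that preparation and repeating the exposure identically.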